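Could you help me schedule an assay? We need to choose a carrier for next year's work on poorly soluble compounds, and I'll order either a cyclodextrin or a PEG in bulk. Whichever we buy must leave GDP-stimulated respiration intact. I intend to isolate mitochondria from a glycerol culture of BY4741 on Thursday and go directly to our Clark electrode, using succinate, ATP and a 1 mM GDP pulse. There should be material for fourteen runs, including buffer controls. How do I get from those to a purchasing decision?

Keep Thursday's first run out of the purchasing calculation. Expect GDP to roughly double respiration in that run but add only about a quarter in subsequent ones, a level that can persist for hours. A buffer mean containing the large response could make you reject two harmless carriers. Rotating the order won't rescue a single preparation, because just one condition can lead.

1. Make run 1 an untreated GDP trace in a clean, inhibitor-free chamber, and list it separately. Don't assume a delayed start would do the same job.
2. Give runs 2 and 3 to buffer controls, about 20 minutes apart. If the response is still declining, continue until two successive ones agree.
3. Cycle through cyclodextrin, PEG and buffer up to three times, swapping the carriers' order between cycles.
4. Make sure the last run is buffer and that it matches the earlier stable controls.

Log time since isolation throughout. Calculate stimulation as (rate after GDP ÷ rate before GDP) − 1, and buy the carrier that best preserves the stable buffer value.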